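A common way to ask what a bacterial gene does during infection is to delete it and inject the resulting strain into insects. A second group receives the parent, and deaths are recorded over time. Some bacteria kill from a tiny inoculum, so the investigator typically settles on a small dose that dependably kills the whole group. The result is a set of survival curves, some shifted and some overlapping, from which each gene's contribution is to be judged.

Whether a dose is low must be judged by its outcome. If no animal survives the parent, even a few dozen cells may saturate the assay, leaving a mild mutant looking normal. Severe mutants can still stand out, so their detection does not validate negative results for others.

Before declaring a gene dispensable, lower the parent dose in roughly threefold steps until mortality is about 90–95%. Test all strains at this dose and one step above, with more than 50 animals per group. These guidelines have a small evidence base, and each new system needs its own titration. At a mean of m cells, exp(−m) of the animals escape infection, which is negligible at ten cells but 5% at three.

Confirm doses by plating and extend observation, because small inocula kill later. Use log-rank tests against the concurrent parent at each dose, report timing and final survival, and confirm with independent cultures and ideally complementation. A defect seen only at the lower dose suggests a modest contribution. Further dilution is unlikely to help when many animals already survive the parent.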